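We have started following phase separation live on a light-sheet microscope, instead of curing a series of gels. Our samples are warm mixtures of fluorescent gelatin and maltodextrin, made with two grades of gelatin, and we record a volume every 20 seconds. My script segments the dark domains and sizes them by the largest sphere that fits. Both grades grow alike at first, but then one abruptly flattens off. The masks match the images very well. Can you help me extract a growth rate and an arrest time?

An inscribed sphere is limited by the nearest bright voxel, whether that belongs to a wall or to a gelatin droplet caught inside the domain. A central droplet of diameter d makes a domain of diameter D read as (D − d)/2. Accurate masks preserve such droplets, and they may form in only one grade, so look for them before fitting an arrest time.

1. Scroll through domain interiors for both grades, especially around the plateau.
2. If you see droplets, find the connected gelatin components in each whole volume. Single slices make real struts look detached.
3. Copy the masks and convert components wholly surrounded by dark phase into dark phase, judging those at the image edge by eye. Keep the originals for phase fractions.
4. Rerun your script on both versions for every time point.
5. Measure some domains by hand, straight across any droplets, since filling is geometrically sound but unvalidated. Include droplet-free frames to reveal any offset between methods.

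If the plateau vanishes, droplets caused it, and you should fit growth rates to the corrected curves.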